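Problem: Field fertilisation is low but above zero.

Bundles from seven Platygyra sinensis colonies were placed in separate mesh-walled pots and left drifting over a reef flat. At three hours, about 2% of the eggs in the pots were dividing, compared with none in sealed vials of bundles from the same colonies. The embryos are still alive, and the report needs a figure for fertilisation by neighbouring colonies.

The usual first move is to subtract the vials and credit neighbours with 2%. Yet all of it could be selfing. Bundles contain the parent's sperm, and selfing can start hours late, leaving early controls blank. Evidence for that delay is thin, so rescore your pots and vials at six hours.

Rear the embryos for about 36 hours, genotype larvae and adults at several hundred SNPs, and assign paternity with the mother as a candidate father. Multiply total fertilisation by the outcrossed fraction. If you cannot genotype, call 2% an upper bound, possibly all selfed.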